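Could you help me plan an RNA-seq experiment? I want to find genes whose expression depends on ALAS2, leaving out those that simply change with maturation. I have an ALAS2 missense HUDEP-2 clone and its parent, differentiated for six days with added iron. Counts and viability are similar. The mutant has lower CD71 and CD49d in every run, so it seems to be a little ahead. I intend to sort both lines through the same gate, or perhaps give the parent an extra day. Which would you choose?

Hold off on both, because each assumes that the markers report stage in your mutant. In heme-deficient, iron-loaded erythroblasts, CD71 and CD49d can both be lower while the cells are less mature. One disturbance may shift both, and repeat runs reproduce the shift. A shared gate could collect different stages, and an older parent could widen the mismatch.

1. Establish the direction from May-Grünwald-Giemsa cytospins. On coded slides, count proerythroblasts and basophilic, polychromatic and orthochromatic forms. Rely on nuclear condensation and cell size, because poor heme synthesis changes cytoplasmic color. The rest of your design depends on this result.

2. Measure iron loading with Prussian blue and a labile iron probe, with and without 100 µM sodium ferrous citrate. A ring sideroblast has at least five granules around at least one-third of the nucleus. Normal transferrin receptor mRNA will not rule out loading.

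3. Differentiate the mutant with 1 mM 5-aminolevulinic acid to bypass ALAS2, then restage it. More heme, more mature forms and fewer rings support a maturation defect caused by heme shortage. Heme and globin alone cannot give the stage, since the mutation lowers them anyway.

4. If the mutant lags, harvest the parent earlier. Try day 4.5 against mutant day 6, and confirm on slides that the parent is no more mature. Sequence both unsorted, alongside the day 6 parent.

5. Prioritize genes that remain low in the mutant against the early parent, since delay alone is unlikely to explain a persistent deficit in a gene that rises with maturation. Give every follow-up assay its own early control.

Report any disagreement between slides and flow. Evidence for this reversal is narrow, iron's role in it is unproven, and morphology is imperfect too, so let your own slides and rescue decide whether this clone is behind.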